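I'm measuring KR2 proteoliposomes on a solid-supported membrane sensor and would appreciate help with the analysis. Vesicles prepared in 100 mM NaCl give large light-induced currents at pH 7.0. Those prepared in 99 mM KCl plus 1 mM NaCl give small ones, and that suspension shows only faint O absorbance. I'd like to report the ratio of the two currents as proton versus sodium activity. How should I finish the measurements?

That ratio would count any potassium current as proton current. KR2 carries potassium weakly, which matters at around 100 mM and is also the likeliest source of your faint O absorbance.

Your priority is a third condition containing 99 mM N-methyl-D-glucamine (NMG) chloride plus 1 mM NaCl on both sides of the membrane. NMG is not pumped. Match pH, ionic strength, protein loading and illumination, and use several sensors because vesicle coverage varies. Calculate I(KCl) − I(NMG) to estimate the potassium contribution, and make the same subtraction for O. Results elsewhere are mixed, so test the assignment by exchanging NMG for potassium in stages while holding sodium at 1 mM.

Even a current with no visible O need not come from protons, because that absorbance can come and go without a change in transport. To address protons, use whole-cell voltage clamp at low sodium, vary pipette pH from 6 to 9, and include a known proton pump. A flat stationary current weighs against proton transport, except transport with very high affinity.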